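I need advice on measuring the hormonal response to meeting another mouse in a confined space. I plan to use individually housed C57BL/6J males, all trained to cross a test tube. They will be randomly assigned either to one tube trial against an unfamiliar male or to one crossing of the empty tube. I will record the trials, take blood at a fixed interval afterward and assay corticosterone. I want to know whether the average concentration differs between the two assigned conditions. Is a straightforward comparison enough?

Yes, it is. The difficulty with mice like these arises when tube wins are used to label them dominant or subordinate. Singly housed C57BL/6J strangers have unstable ranks over about a week when they meet only in the tube, and steadier ranks after home-cage resident-intruder encounters. Evidence for that contrast is limited and laboratories' findings vary, so people who need ranks should check that their own groups hold an order for at least four round robins.

Your conditions are set by random assignment. A mouse that meets an opponent has had that exposure whether he wins or loses, and whether or not a rematch would go the same way. You can therefore use the standard procedure.

1. Arrange the mice in pairs of similar age and weight, and randomize whole pairs to a meeting or to separate empty crossings. Base your sample size calculation on pairs, because opponents can influence each other's response.
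2. Give both conditions the same handling, tube training and time to settle in the testing room.
3. Interleave the conditions within a consistent part of the day, since corticosterone follows a strong daily rhythm. Clean the tube between trials.
4. Record time spent in the tube, so that you can describe how the two exposures differ.
5. Sample every animal at your chosen interval, working quickly and identically in both conditions. Include both opponents from each meeting, regardless of outcome.
6. Assay coded samples, with the conditions balanced across plates.
7. Average the two concentrations within each pair, and compare those averages between conditions. Report the difference and its confidence interval.

The result will estimate the effect of a tube encounter relative to crossing alone. Repeated tournaments or home-cage encounters would add social experience that your question does not call for. Go ahead with the single trial and the comparison you proposed.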